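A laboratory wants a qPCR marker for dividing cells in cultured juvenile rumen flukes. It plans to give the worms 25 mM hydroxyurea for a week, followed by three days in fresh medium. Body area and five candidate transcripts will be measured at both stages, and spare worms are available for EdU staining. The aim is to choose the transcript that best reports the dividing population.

Removing an inhibitor does not guarantee that division resumes. In juvenile liver fluke, this regimen leaves EdU-positive nuclei scarce three days after washout, even though the body is growing again. A faithful marker should then stay low, and selecting for rebound would discard it. The evidence is limited and cannot predict another species, so establish what the rumen fluke does.

1. Replace the hydroxyurea daily, since it is unstable in solution.
2. Collect treated and untreated worms on days 7 and 10, giving a subset of each a final 24-hour EdU pulse.
3. Measure neoblast markers, such as nanos and argonaute, alongside the candidates. Divide every readout by its age-matched control.
4. Let the EdU result set the expectation. If labelling stays low, favour transcripts that fall and stay low with the markers. If labelling returns, favour those that return with it.

Body area cannot replace the EdU measurement. Require rebound only under a regimen shown to let proliferation recover, and confirm the chosen transcript by in situ co-localisation.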